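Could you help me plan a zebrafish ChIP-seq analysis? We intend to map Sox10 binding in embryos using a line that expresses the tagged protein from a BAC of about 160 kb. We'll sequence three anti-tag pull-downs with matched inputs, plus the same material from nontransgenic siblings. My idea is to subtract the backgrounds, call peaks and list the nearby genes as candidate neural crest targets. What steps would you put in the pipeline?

Reads from the genomic insert of a BAC align to the native locus, so that stretch of the reference collects signal from the transgene as well as the chromosome. Your nontransgenic siblings have no such contribution to subtract. In adult male flies expressing Atf3::GFP from a BAC, the source interval holds roughly a quarter of all calls even after input and a BAC-free control are subtracted. Whether zebrafish lines behave similarly is unsettled, so build in a count before annotation.

1. Obtain both ends of the entire clone, including everything it carries around sox10.

2. Call peaks and count those between the ends. Compare this with N × L/G, where N is your total number of peaks, L is the clone length and G is the mappable genome size.

3. Count a 160 kb window on each side too, because real binding sites cluster. If the clone shows no excess, flag it, keep its peaks and go to step 7.

4. If there is a pile-up, set the interval's peaks aside. Peaks elsewhere that share no sequence with the construct need no extra filter.

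5. Derive the Sox10 motif from outside peaks, and measure how often random, peak-sized windows inside the interval contain it. Restore individual matching peaks if chance matches are uncommon. A motif doesn't guarantee binding, and exclusion can discard real sites, so test any peak central to your argument by ChIP-qPCR in nontransgenic embryos with a native antibody or endogenous tag.

6. To explore the excess, first try calling peaks by comparing the two genotypes' ChIP/input ratios. If it disappears while known sites elsewhere survive, that favors extra copies as the cause. If it remains, more efficient pull-down of transgene chromatin is a possibility.

7. Assign genes from the retained peaks, and publish a table showing which interval peaks you kept and excluded.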